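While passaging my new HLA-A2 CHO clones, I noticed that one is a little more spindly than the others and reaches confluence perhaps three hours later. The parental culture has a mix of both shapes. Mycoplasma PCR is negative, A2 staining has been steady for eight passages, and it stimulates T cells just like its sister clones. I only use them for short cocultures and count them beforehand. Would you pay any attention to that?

No, that sounds like ordinary clonal variation. The parental culture contains both shapes, and you have simply cloned out one of the spindlier cells. Three hours to confluence is within what a small seeding difference would produce, and counting before a short coculture makes it irrelevant anyway.

The clone is mycoplasma negative, holds its A2 expression and stimulates normally, which covers what you need from it. Keep using it and passaging it alongside the others.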